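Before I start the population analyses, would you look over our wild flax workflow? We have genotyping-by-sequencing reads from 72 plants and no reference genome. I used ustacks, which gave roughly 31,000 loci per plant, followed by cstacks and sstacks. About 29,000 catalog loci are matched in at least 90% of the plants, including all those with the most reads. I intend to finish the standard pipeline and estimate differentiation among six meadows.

Go ahead with your catalog. Sometimes cstacks loses shared tags, leaving plenty of loci within each plant but few in common, especially among deep libraries. That calls for merging the pooled consensus sequences through ustacks with `-m 1`. In your data, though, nearly every plant's full set of loci is already widely shared, even at the greatest depths, so there is little to rescue. Run tsv2bam, gstacks and populations, apply your usual depth, missingness and heterozygosity filters, and estimate differentiation among the meadows.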